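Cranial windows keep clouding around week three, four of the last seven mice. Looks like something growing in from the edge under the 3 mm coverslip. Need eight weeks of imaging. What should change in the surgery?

That sounds most like bone regrowth. Use a glass plug to fill the gap: bond two 3 mm #1 coverslips to a 5 mm one with UV-curing optical adhesive. Fit it snugly in the craniotomy, resting gently on the dura, and hold it down while sealing with cyanoacrylate and Metabond. Thinning the surrounding skull helps it sit flat.

Dural thickening is the other candidate. Drill intermittently with saline cooling, leave the dura untouched, clear all bone dust and stop any bleeding before closing. Preoperative dexamethasone, typically 2 mg/kg if your protocol allows, limits swelling.

Check a failed window at necropsy: bone is hard and continuous with the skull, whereas dura is soft and vascular. For mice already clouding, removing the growth and replacing the glass sometimes works, if approved.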